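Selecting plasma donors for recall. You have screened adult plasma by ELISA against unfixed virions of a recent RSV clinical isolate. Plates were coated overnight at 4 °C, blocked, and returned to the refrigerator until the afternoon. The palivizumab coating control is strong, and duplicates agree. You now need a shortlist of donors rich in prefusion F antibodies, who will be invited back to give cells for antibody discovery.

Verify the antigen before ranking anyone. Refrigeration destabilizes many RSV clinical isolates more than holding at 20 °C does. In a susceptible isolate, a day in the cold can erase much of the prefusion signal. Palivizumab binds both conformations of F, so your control would remain strong. Sorting by titer could then favor donors whose antibodies bind postfusion F and pass over those you want.

1. Add up the time the virions spent cold, including purification, coating and the wait after blocking. Include time on ice, which cannot be assumed harmless.
2. Using fresh material, set up plates at 4 °C and a controlled 20 °C. Test at baseline, 12 hours, 24 hours and the full duration of your screen. Passing at 12 hours does not validate a longer wait.
3. For each condition, probe at least three wells with a prefusion-specific antibody such as AM22 and three with palivizumab. Subtract background to obtain P and T, respectively.
4. Calculate I = P/(P + T), then retention = I/I at baseline. This tracks relative change and is not the fraction of molecules in the prefusion form.
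5. If retention stays near 1 for your full cold exposure, the check supports your existing ranking. If it falls, repeat the screen with fresh virions, and do not count on warming to rescue old plates.
6. For the repeat, start with coating in PBS for one to two hours at 20 °C, then block and run immediately. A whole day at 20 °C can also cost a substantial part of the index, so coat overnight only under a condition that stays near baseline with adequate T.
7. Put both antibodies on every plate, and draw the shortlist from plates whose index has held.

Isolates differ, and the conformational evidence is limited to virus in suspension. The suggested buffer and timing therefore need confirming on your plates.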